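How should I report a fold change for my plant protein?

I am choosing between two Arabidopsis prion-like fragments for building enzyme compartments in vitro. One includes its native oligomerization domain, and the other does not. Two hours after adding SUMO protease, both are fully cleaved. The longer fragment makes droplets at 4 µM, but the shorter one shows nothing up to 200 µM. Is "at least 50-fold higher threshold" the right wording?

No, because the shorter fragment's threshold could still be below 200 µM. Prion-like domains with weak interactions may take 10–12 hours to produce droplets, long after the tag is gone. All you can report is that none had appeared at two hours and the threshold is undetermined.

If your samples have stayed sealed at a steady temperature, reimage both series together once at least 12 hours have passed. Otherwise, repeat them sealed overnight. That wait may not suffice for your fragment, so check that the boundary holds at 24 hours.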